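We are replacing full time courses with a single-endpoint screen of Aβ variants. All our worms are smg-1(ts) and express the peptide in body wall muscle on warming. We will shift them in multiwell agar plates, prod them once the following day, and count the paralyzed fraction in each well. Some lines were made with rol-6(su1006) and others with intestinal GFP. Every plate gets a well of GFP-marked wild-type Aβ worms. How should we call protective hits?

Add wild-type Aβ Rollers with the same smg-1 background to every plate. Rollers paralyze later than GFP worms carrying the same construct, so at a fixed hour they can look like hits against your green control. Pilot both references, and score each marker group when its own reference is mostly paralyzed. The delay is documented in few strains, so let that pilot establish your timing. Then subtract each variant's paralyzed fraction from that of the reference sharing its marker. Take reproducibly positive differences forward to full time courses and Aβ immunoblots.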